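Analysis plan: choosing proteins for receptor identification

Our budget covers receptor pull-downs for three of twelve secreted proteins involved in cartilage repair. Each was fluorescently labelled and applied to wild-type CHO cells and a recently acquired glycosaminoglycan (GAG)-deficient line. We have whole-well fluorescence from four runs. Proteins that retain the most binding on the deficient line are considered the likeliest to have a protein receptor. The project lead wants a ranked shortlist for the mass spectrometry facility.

The ranking will wait until the deficient line has been checked cell by cell. Heparan sulfate (HS)-producing cells can take over even a new culture within weeks. When a share f binds like wild type, the gap between the means shrinks to (1 − f) of its real size. A protein that binds only HS could then reach the shortlist, however well the four runs agree.

1. We will test both lines at the passage used for binding. After trypsinisation and about an hour of recovery in medium, cells will receive anti-HS antibody 10E4 and a viability dye, with a secondary-only tube alongside. Flow histograms will provide an estimate of f. There is too little evidence to predict which stocks are mixed. If the original passage is unavailable, we will treat equal signals as inconclusive and rerun binding with parallel staining.

2. A mixed line will be plated at 0.5–1 cell per well. We will verify single colonies microscopically, screen about twenty, and retain an HS-negative clone and an HS-positive sibling. Both will be banked promptly and restained at every run.

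3. All twelve proteins will be bound on ice and read by flow cytometry. Let P and N be the medians of the positive and negative clones, each minus its own unstained median. P − N estimates GAG-dependent binding, and N/P gives the proportion retained.

4. Each protein will also be applied together with heparin or HS, initially at 0.03–3 µg per 100,000 cells, or with unsulfated hyaluronan. Inhibition by only the sulfated competitors will support sulfated GAG recognition. Lack of inhibition will not rule it out.

5. Proteins whose N clearly exceeds assay background will be ranked by N/P. We will describe their retained binding as HS-independent. It does not prove a protein receptor, since other GAGs, sialylated glycans and sulfated lipids remain untested.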